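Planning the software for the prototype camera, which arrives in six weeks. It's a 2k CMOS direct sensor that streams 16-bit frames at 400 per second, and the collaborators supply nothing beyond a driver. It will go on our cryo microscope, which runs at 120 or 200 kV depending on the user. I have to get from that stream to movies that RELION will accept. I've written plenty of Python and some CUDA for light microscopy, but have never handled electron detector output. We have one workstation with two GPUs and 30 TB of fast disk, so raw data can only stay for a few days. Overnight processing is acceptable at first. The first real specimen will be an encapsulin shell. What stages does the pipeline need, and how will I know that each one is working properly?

You need capture, dark correction, electron counting, fractionation and gain correction. Leave motion correction and dose weighting to RELION. The stream is 3.4 GB/s, so your disk holds only 2.5 hours of exposure. Test sustained writing now, and check for dropped frames.

Subtract per-pixel darks, correct row offsets and mask bad pixels. Blanked frames should then be structureless and centred on zero.

For counting, threshold at around four to five sigma, group touching pixels and locate each event, starting with centroids. Keep near 0.01 electrons per pixel per frame or below. Check false events in darks, counts against a calibrated beam current, and linearity across dose rates.

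Calibrate each voltage separately. Large events, commoner at 120 kV, have faint tails that drag centroids from the entry point. Keep centroids for small events, but for those covering N ≥ 5 pixels, try adding 1/N to each pixel to suppress their high-frequency noise. Sensors differ, so test the rule and cutoff by half-map FSC with identical particles and alignments, as knife-edge MTF and DQE alone can be too unstable. Archive events with their small pixel patches so you can recount after deleting the frames, and develop on simulated events until the camera arrives.

Sum events into fractions of about 1 e/Å² and write integer LZW TIFFs (floating-point MRC for fractional counts), with a separate MRC gain reference from counted flats. An independent corrected flat should show no subpixel pattern and nearly Poisson noise, falling at high frequencies if you spread events.

Finally, check gain orientation in RELION, calibrate pixel size on gold, and look for carbon Thon rings. Then reconstruct encapsulin from counted and integrated versions of the same exposures. Counting should win, and integration is your fallback.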